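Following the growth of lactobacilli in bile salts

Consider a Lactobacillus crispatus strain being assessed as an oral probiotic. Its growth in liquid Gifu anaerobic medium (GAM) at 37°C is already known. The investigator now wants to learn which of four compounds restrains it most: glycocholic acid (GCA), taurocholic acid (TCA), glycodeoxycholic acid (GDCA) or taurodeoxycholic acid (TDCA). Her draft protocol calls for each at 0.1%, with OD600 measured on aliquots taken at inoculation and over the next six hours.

An aliquot's optical density describes a culture only if that culture is fluid enough to sample evenly. GAM containing 0.1% GDCA can lose this property during incubation, gradually becoming solid after an ordinary-looking start. Readings then carry an error of unknown size and direction. A blank cannot remove it, and colony counts suffer from the same unrepresentative sampling.

1. Set GDCA at 0.05%, a level that permits a six-hour assay. This is the essential change. Retain 0.1% for GCA, TCA and TDCA. The deoxycholate core that TDCA shares with GDCA is no reason to reduce it, and neither is precipitation on TDCA agar by a strain with bile salt hydrolase.
2. To rank toxicity, add a series with every salt at about 1 mM, which is roughly equivalent to 0.05% GDCA.
3. Pilot all conditions for six hours, with and without bacteria, and test flow hourly by tilting and pipetting. A gel in sterile tubes implicates the medium. A gel confined to inoculated tubes suggests acidification or bile salt hydrolysis.
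4. Wherever thickening occurs, discard the readings, lower the concentration and pilot again. If the question requires GDCA at 0.1% or above, find the minimum inhibitory concentration on MRS agar, using about 0.1–0.75% and five days of anaerobic incubation.
5. Run the fluid conditions at 37°C beside a bile-free control with the same inoculum, and measure hourly.
6. Subtract the appropriate medium blanks and calculate 100 × treated OD600 / control OD600 for each hour. Although often labeled survival, this is relative turbidity. Killing must be confirmed by colony counts.

The pilot matters because support for the solidification is slight. Its timing, its mechanism and the role of cells are unsettled, and other broths may behave differently. Regard 0.05% as a starting value to verify for each strain and batch.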